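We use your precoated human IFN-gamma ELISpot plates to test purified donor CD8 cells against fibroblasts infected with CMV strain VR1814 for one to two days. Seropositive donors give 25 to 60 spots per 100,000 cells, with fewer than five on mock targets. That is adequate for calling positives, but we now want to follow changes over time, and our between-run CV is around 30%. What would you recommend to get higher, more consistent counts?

For monitoring over time, we recommend switching to overlapping pp65 and IE-1 peptide pools at about 1 microgram per mL per peptide. VR1814 downregulates HLA class I, which limits counts, and infection varies between runs. Start with 200,000 PBMCs per well for 18 to 20 hours, plus a 50,000-cell dilution for strong responders. For a CD8-only readout, use your purified cells with peptide-pulsed autologous presenting cells.

If recognition of infected cells is your endpoint, use 200,000 CD8 cells per well, one aliquoted virus stock and HLA-matched fibroblasts at a fixed passage. Fix the infection time too, after comparing 6, 24 and 48 hours. An established US2 to US11 deletion strain should raise counts, although it no longer reflects normal viral evasion.

With either format, these steps improve precision:

- Run triplicates and aim for 100 to 250 spots, since counting noise alone gives a 13 to 20% CV per well at your current counts.
- Test all of a donor's frozen time points together, after a standard overnight rest. This removes between-run variation from that comparison.
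- Include a frozen reference donor on every plate, and keep the kit lot, development time and reader settings constant.

Before switching, run several donors both ways, as the counts will not be interchangeable.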